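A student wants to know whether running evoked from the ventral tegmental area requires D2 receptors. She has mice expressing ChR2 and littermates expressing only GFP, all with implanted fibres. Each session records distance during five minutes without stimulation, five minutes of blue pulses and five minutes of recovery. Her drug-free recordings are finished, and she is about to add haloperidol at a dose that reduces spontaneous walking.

Build the comparison from the sources of movement. Under treatment t, a mouse covers B(t) metres per minute at baseline. Delivering light adds L(t), whether or not an opsin is present. Activating the opsin adds S(t).

Subtracting baseline from the light-on rate removes B and leaves these average changes:

Δ(ChR2, t) = L(t) + S(t)

Δ(GFP, t) = L(t)

Hence S(t) = Δ(ChR2, t) − Δ(GFP, t), provided that both groups received the same treatment. Borrowing undrugged GFP data instead yields S(drug) + L(drug) − L(vehicle). If haloperidol makes mice react to the flashes, that quantity is positive even under complete blockade.

She must therefore test both groups with both haloperidol and vehicle, counterbalancing order, allowing washout and matching light power and exposure history. Evoked running survives only if the confidence interval for S(drug) lies above zero. Attenuation is tested by S(drug) − S(vehicle), and wide intervals leave dependence unresolved.

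Little is known about how widely drugs alter L. Comparing her GFP mice across treatments will measure it on her rig.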